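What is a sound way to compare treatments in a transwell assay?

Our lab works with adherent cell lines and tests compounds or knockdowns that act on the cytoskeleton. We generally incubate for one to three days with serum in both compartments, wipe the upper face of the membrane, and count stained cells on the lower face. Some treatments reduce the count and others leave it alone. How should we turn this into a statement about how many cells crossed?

Best answer: The most useful change is to stop throwing away the plate. Under your conditions, cells can pass through the membrane, release from it and settle in the well. A treatment that weakens attachment can therefore seem inactive or inhibitory even when just as many cells, or more, went through. Old experiments without their lower wells tell you only about retention on the membrane.

The evidence covers few cell lines and supplies no general correction factor, so measure the loss in your own system.

Match serum across groups and plate separate wells for several harvests, for example at 24, 48 and 72 hours. If detachment itself interests you, put the compound in the lower chamber, bearing in mind that it can diffuse upward.

At harvest, ease each insert out and score it normally. Pellet the medium beneath it and count the live cells. Then fix the bottom of the well with 70% ethanol, give it two gentle PBS washes, and score about eight random fields at 100× magnification. Sparse or patchy wells should be imaged completely.

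Before adding anything, multiply each mean field count by the ratio of surface area to field area. A 24-well floor covers about 1.9 cm², nearly six times the 0.33 cm² of a 6.5 mm membrane.

Call the underside total U and the combined floor and floating total D. Present both, along with estimated crossing, U + D, and the missed fraction, D/(U + D). Steady U with rising D means more cells have collected past the membrane. Falling U with a steady sum points to poorer anchoring. When D is negligible in every group, staining alone is adequate.

Finally, check viability and repeat with a mitomycin C dose that blocks division without killing, since growth and death alter these totals. Extra floor cells do not establish faster movement or greater metastasis, so test motility separately.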